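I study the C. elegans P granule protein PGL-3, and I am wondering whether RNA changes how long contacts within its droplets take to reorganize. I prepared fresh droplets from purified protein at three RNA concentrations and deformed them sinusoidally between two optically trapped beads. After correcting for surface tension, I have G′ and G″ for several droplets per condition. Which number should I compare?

These curves arise because a deformed droplet resists partly in phase with the strain, giving G′, and partly in phase with the strain rate, giving G″. Every relaxation process contributes to both. Theory attributes fast relaxation to chain conformations and slow relaxation to network reorganization.

Consequently, even a lone crossing need not mark the network's time. With a fast viscosity above roughly one quarter of the slow viscosity, the inverse crossing frequency falls nearer the fast time. It can be severalfold to over tenfold too short, hiding or reversing an RNA effect.

Instead, jointly fit two Maxwell terms, G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], and compare the longer time, τ₁. Keep ω in rad/s, share nonnegative viscosities ηᵢ and times τᵢ, and restart the log-residual fit from different guesses. Prefer a simpler model if residuals and an information criterion allow it.

Bootstrap across droplets before claiming an effect, and drive more slowly if 1/τ₁ is below your range. Include the fast time τ₀ and η₀/η₁ in your report.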